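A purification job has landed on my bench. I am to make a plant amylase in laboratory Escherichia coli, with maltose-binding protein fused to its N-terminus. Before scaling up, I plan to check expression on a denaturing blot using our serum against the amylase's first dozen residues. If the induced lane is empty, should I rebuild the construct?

I first need evidence that this serum recognises the fusion. In Plasmodium falciparum, serum against the protein MTRAP's tail misses it on denaturing blots when the degradation tag DDtm is attached there. My protein and tag differ, but the same effect would make successful expression look like failure.

I will blot untagged amylase, empty host cells and induced cells in duplicate, probing with the serum and an antibody against maltose-binding protein. If only the latter reveals a band of the combined mass, unique to induced cells, I will keep the construct and use that antibody.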